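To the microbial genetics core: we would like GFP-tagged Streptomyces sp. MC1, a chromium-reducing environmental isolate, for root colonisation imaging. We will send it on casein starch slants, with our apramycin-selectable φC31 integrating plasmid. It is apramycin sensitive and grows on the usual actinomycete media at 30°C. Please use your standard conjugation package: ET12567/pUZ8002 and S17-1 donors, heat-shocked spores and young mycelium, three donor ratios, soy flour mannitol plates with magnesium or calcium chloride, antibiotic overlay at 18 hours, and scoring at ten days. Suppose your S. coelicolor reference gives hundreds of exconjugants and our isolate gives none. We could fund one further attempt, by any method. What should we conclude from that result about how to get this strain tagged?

Hundreds of S. coelicolor exconjugants would tell me that the donors, plasmid and handling work. But the package is built around that species, and MC1 brings its own germination, growth and defences. Its blank plates look like many independent failures, so I need to consider what they all had in common.

Heat shock might kill its spores, but young mycelium failed too. Three ratios make donor numbers a weaker suspect. Restriction of methylated DNA should be avoided by ET12567, although enzymes that cut unmodified sites remain possible. MC1 could lack a good φC31 attachment site, but that site lies in a widely conserved gene, and secondary sites often serve. Its apramycin sensitivity means the selection is appropriate.

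Every mating, however, took place on soy flour mannitol. Swapping magnesium for calcium left the nutrient base untouched. Transfer requires active donors touching receptive hyphae, followed by resistance expression before the overlay, and the medium influences all of those. An isolate can grow well on an agar and still mate poorly there. Casein starch already supports MC1, and being leaner, it should alter the balance between the partners.

Would abandoning conjugation be a better use of the money? Protoplast transformation requires wall removal and regeneration conditions that nobody has supplied for this strain, and electroporation is similarly strain dependent. Both deliver double-stranded DNA, which is generally more exposed to restriction, and neither would cure a missing attachment site. I'd be adding unknowns while leaving a simple variable untested.

I would conclude only that conjugation failed on this agar under this schedule, and spend the remaining attempt repeating it on casein starch agar with magnesium chloride. I'd include one MC1 plate overlaid with only the donor-killing antibiotic, since the isolate might be sensitive where the reference is not. I'm fairly sure the result wouldn't justify calling MC1 unconjugatable, but only moderately hopeful that this best next attempt will tag it.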